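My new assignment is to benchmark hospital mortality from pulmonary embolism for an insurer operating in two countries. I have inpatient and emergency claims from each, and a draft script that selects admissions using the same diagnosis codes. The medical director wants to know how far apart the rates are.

Embolism can kill within minutes of arrival, so I need to learn how each country bills those deaths. If one calls them outpatient visits, this script flatters it and penalizes the other. Wherever they are omitted, I will count emergency deaths without admission with embolism listed first, and add that count to both deaths and cases. The evidence for this comes only from infarction, so I will cross-check by removing all same-day stays, including survivors, from both original inpatient files. The director will see both aligned ratios alongside the conventional one.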